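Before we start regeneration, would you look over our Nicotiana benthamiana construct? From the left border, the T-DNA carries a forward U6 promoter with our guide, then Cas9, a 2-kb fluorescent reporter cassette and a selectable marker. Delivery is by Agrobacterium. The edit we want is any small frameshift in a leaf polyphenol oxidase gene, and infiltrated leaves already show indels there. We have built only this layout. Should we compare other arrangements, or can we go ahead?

The usual approach is to build one forward-facing layout and proceed, and its flaw appears when a promoter is meant to stimulate knock-in from a homology donor. There, U6 outside the left arm may do nothing while U6 reading backward from outside the right arm helps, so both need testing.

You want a small frameshift, which arises through end joining without any donor. Your U6 simply makes the guide, and the indels show that it works. Go ahead with the construct you have.

1. Confirm that the guide cuts early in coding sequence shared by the relevant transcripts. Check related gene copies too, since this species often has more than one, and design primers that distinguish them.

2. Verify the plasmid sequence, keeping U6 directly upstream of the guide and facing it.

3. Transform leaf explants and regenerate under your normal selection. Track which shoots come from independent events. Fluorescence indicates expression from the T-DNA, so you will still need to genotype the target.

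4. Set the population size from your laboratory's usual recovery of useful edits. At frequency p, ln(0.05)/ln(1−p) independent plants give a 95% chance of at least one. If you assume 30%, that rounds up to nine plants. Grow more to obtain several independent alleles.

5. Amplify and sequence across the cut in each plant, alongside a wild-type control. Keep insertions or deletions whose net length is not a multiple of three. Resolve mixed traces by cloning or amplicon sequencing, because regenerants can be biallelic or chimeric.

6. Self the chosen plants and genotype their offspring. Select plants with inherited frameshifts in both alleles, preferably ones that have lost the T-DNA, and assess the phenotype in independent lines.

Revisit promoter placement if you later add homology arms to insert the reporter at the cut.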